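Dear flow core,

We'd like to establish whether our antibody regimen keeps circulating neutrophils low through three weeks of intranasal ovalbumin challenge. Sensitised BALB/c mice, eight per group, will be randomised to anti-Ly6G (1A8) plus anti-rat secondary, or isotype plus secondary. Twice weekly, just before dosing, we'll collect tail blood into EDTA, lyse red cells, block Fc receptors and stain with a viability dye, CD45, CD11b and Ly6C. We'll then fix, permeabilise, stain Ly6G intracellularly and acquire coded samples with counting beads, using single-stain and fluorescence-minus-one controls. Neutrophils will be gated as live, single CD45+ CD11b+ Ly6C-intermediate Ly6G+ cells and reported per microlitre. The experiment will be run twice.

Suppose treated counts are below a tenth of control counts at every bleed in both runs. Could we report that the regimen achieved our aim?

A neutrophil can vanish from your count by leaving the blood, being lost in the tube or falling outside the gate. The last matters most here, because injected 1A8 occupies surface Ly6G, and surviving cells can look negative with a surface stain. Your protocol stains after permeabilisation, however, which gives access to internal Ly6G that circulating antibody has not occupied. Young neutrophils released during depletion may be dimmer, but your fluorescence-minus-one control helps place the boundary so that dim cells are included.

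The anti-rat secondary could also capture rat staining antibodies. Free secondary should largely leave with the plasma during lysis and washing, and both groups receive it. Any left on coated neutrophils would tend to add signal, which would hardly make them disappear. Ovalbumin challenge may raise eosinophils, which overlap with neutrophils in CD11b and Ly6C, but requiring Ly6G should largely exclude them. The Ly6C gate helps separate inflammatory monocytes.

Lysis, fixation and washing all lose cells, and beads added at the end will not correct for that. Both groups undergo the same handling, though, and selective loss of over nine tenths of otherwise viable neutrophils seems unlikely. Counting per microlitre also prevents changes in other leukocytes from masquerading as depletion.

The biological worry is rebound, as marrow output rises and the mice develop antibodies against rat immunoglobulin. That could defeat the regimen over three weeks, but your sampling should reveal it. You bleed throughout the challenge and just before dosing, when antibody levels are lowest and recovery is most likely. Neutrophils could persist in lung or marrow, but your aim concerns only the circulation.

We would go ahead as planned. If both runs give the counts you describe, we are fairly confident you can report that the regimen kept circulating neutrophils below a tenth of control levels at every sampled point across the three weeks. The risk that hidden survivors explain that result appears low with this staining method.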